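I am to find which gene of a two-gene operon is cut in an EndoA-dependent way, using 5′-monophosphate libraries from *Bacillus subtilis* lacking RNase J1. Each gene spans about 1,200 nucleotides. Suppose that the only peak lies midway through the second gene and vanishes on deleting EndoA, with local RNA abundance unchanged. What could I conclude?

My library recognises one kind of end, and narrow detectors overlook variants. A short PCR target similarly misses papillomavirus integrations that break the viral DNA elsewhere. EndoA's hydroxyl ends won't ligate, so I would be seeing a derivative.

In this strain, an unidentified activity takes two nucleotides off such ends and leaves a monophosphate. The peak appears at the third nucleotide after the cut, sometimes with further steps, while the cut itself stays blank. That matters when the answer depends on a few nucleotides.

Mine doesn't, because the peak would be about 600 nucleotides from either gene boundary. I'll call peaks as usual and, given that result, report EndoA-dependent cleavage in the second gene.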